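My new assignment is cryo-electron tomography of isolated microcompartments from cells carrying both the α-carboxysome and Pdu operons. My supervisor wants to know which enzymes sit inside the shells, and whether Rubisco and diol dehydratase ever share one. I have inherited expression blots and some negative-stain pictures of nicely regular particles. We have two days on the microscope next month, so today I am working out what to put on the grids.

The customary plan is to freeze the cleanest preparation and classify thousands of particles, but a whole class could be gone before I freeze anything. Each compartment's purification can bring through its own cargo without detectable activity from the other. Looking alike and sharing shell proteins does not make them travel together, and more tomograms would not fix that.

So I need two sets of grids from one culture, split ahead of lysis. I will follow the normal carboxysome method for one share and the normal Pdu method for the other. Inventing a hybrid would be guesswork while the mechanism is unexplained. Before freezing, I will test each sample for Rubisco and dehydratase activity and blot for both shell families. As the evidence covers just one host, I also want single-operon strains taken through each method to show how selective ours are.

I must not treat particle counts as proportions in the cell. Both methods might also lose particles with mixed cargo, so my supervisor's second question needs two-colour imaging of the cargoes in intact cells.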